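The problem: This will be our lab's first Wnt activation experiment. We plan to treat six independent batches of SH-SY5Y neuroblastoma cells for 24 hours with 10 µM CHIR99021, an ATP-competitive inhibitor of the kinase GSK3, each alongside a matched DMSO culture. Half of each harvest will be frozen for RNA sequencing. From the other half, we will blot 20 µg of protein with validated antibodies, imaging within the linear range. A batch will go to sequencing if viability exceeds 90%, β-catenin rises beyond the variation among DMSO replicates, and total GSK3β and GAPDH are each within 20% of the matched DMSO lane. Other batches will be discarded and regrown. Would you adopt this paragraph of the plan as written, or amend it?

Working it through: The acceptance rules decide which cultures get sequenced, so each should fail only when something has gone wrong. That depends on what CHIR99021 changes besides Wnt signalling.

The drug could kill cells, but excluding dying cultures is a reasonable restriction for this experiment. Solvent and batch effects are covered by the matched DMSO cultures. Requiring a rise in β-catenin selects responders, which is appropriate when the aim is to describe cells in which the pathway was activated. GAPDH could shift with metabolism, but it is abundant and long-lived, so a large change within a day is not especially likely. Validated antibodies and linear imaging deal with the main measurement problems.

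Total GSK3β is different. The rule assumes that an inhibitor changes its target's activity while leaving its amount alone, and ATP competition guarantees nothing of the kind. Occupying the active site can alter a kinase's conformation, partners and turnover. From general knowledge of GSK3, it also autophosphorylates an activation-loop tyrosine, a modification linked to its stability and reduced by inhibitors of this class. Twenty-four hours leaves time for degradation or feedback on expression to change the protein level. A fall beyond 20% is therefore plausible in a perfectly treated culture, although its occurrence and size in these cells are uncertain, and the lab has no earlier runs to consult.

If that happens, healthy cultures with raised β-catenin and even loading would be discarded because the drug worked. Regrowing would reproduce the failure, and the occasional passes would be enriched for weak responses or lucky blots, biasing the sequencing. If GSK3β stays constant, the rule adds little, since protein measurement and GAPDH already check loading and β-catenin already checks the response. It would mostly reject good batches through ordinary blot noise.

The paragraph should be amended by removing total GSK3β from the acceptance criteria and recording it as a result. That choice is sound with high confidence whichever way the band behaves, and the viability, β-catenin and GAPDH criteria can stand as written.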